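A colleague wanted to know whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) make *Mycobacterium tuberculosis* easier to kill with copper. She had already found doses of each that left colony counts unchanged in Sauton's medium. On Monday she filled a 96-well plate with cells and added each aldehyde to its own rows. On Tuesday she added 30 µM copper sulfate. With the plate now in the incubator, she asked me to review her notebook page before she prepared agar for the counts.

The pHBA rows are well timed, but the methylglyoxal rows need repeating. When an aldehyde is added can reverse its effect on copper killing. Methylglyoxal sensitizes when it arrives with copper, whereas after pretreatment she should expect more survivors than with copper alone. By contrast, pHBA sensitizes with a 24-hour lead and appears protective when added simultaneously. Moving everything to Tuesday could therefore just hide the other sensitizer.

I recommended this repeat:

1. On day −1, dilute washed, declumped cells to an OD580 of 0.08 in Sauton's medium, at about 200 µL per well.
2. Give the pHBA wells 1.2 mM pHBA, and leave the methylglyoxal wells alone.
3. On day 0, add copper sulfate at several concentrations around 30 µM, since the partially lethal dose drifts between runs. Add freshly diluted methylglyoxal to its wells at the same time, at her nontoxic dose.
4. Give each schedule untreated, copper-only and aldehyde-only controls that spend equal time in the medium.
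5. After 10 days at 37°C, plate from undiluted through about 10⁻⁶.
6. For each schedule and copper dose, calculate I = log10(combination / aldehyde only) − log10(copper only / untreated).

A negative I means sensitization, and a positive I means protection. She should trust it only if aldehyde alone leaves counts unchanged, copper alone leaves countable survivors, and the sign repeats independently. Counts below detection give only bounds.

Her current plate is still worth counting across that whole dilution range, provided she labels the results as pretreatment. It cannot establish that methylglyoxal fails to sensitize.

The sensitizing schedules are supported in one virulent laboratory strain background in culture. The protective effects are less well documented, and their size is unknown. She can check them by including both schedules for both compounds, which she should do anyway if her strain differs.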